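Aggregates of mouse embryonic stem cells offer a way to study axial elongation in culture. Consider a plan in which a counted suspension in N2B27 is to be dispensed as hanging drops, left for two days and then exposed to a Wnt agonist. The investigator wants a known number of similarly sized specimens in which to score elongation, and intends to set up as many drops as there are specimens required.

The important detail is the serum-free medium. With serum and LIF, a drop yields a single aggregate. In N2B27, drops set up for roughly 800–1,000 cells contain several of unequal size within two days. Treating each drop as one specimen therefore underestimates number while overestimating size and uniformity.

Round-bottomed 96-well plates yield one aggregate per well in N2B27 and are the sensible default. They have not been proven superior to drops with everything else held equal, so uniformity must be established by measuring diameters.

Count the suspension and dispense about 300 cells into each non-adherent well. The exact optimum is uncertain, and the number can be adjusted between 200 and 800, bearing in mind that large aggregates become disorganised or produce multiple outgrowths. Keep the aggregates apart so that they cannot fuse. Apply CHIR99021 from 48 to 72 hours, which gives more reproducible morphology than a pulse one day earlier or later.

For an elongation experiment, therefore, allot one well to each specimen required and begin at 300 cells.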